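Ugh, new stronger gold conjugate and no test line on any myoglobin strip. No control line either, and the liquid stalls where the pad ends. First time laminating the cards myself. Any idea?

My bet is that the conjugate pad isn't touching the nitrocellulose. Liquid stopping at the pad's end points to the lamination, and with no flow you'd lose both lines however good the new gold is.

Look at a strip side on with a magnifier. The conjugate pad should lie on top of the membrane, overlapping it by about 2 mm, with the sample pad overlapping the conjugate pad and the wick overlapping the membrane's far end. A butt joint, a tiny gap or a leftover piece of release liner will stop it. Run a strip with your usual sample volume and press gently on the junction with a clean pipette tip. If it starts flowing, you've found the problem.

If the overlap looks right, check whether the membrane is upside down. Backed nitrocellulose needs its matt side up, since the shiny plastic side won't take up liquid. Put a couple of microlitres of running buffer directly on a spare strip's membrane, where it should soak in promptly. If it beads on plastic, remake the card the right way up. If it beads on the matt side, the membrane is wetting poorly, so try a fresh piece. Also look for a shiny, dented band at the junction, because pressing too hard can crush the pores.

You can often rescue a gap by lifting the pad and reseating it, or laying a fresh conjugate pad across the join, then holding it with cover tape clear of the lines. For the next card, stick down the membrane first, then the conjugate pad, sample pad and wick, and roll gently. Cut and run a couple of strips from one end before cutting the rest.

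I'd only suspect the gold if liquid flows but the colour stays behind, especially if it has turned purple or grey. In that case, compare it with the old conjugate at the same OD, and remake it if it has aggregated.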